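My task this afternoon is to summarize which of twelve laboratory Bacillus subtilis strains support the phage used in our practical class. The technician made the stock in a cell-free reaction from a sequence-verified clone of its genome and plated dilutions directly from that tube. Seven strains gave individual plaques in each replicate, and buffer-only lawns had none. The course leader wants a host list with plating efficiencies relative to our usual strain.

Host lists can mislead when a stock comes from environmental plaques, because a second phage may persist through picking or emerge from the propagation host. This stock came from one verified genome without passage through cells, so neither route applies, and the control lawns were clean. No further purity work is needed. I will divide the titer on each strain by the titer on our usual strain, report the seven as hosts of this phage with their replicate variation, and list the other five as giving no plaques at our detection limit.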